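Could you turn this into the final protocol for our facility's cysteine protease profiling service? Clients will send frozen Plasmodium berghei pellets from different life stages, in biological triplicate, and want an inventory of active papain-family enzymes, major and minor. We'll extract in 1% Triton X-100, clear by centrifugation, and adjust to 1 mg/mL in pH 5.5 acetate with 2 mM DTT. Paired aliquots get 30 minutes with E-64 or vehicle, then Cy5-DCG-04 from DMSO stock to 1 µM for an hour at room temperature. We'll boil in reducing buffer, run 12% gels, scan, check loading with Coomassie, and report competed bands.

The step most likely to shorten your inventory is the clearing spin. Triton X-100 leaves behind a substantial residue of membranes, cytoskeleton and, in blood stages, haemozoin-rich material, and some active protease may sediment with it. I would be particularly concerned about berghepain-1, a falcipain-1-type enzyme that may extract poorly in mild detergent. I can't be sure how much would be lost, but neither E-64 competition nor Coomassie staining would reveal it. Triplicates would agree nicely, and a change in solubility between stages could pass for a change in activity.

A complete inventory also needs clean lanes, which raises the question of whether the probe, as supplied, is selective enough in an extract. General chemistry would not settle that. Experiments suggest, though the data are sparse, that the standard ethyl ester can produce many nonspecific bands that conceal scarce proteases, and that converting it to the acid reduces them. E-64 would mark those bands as background but leave them in the way.

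Begin each run by incubating 100 µM Cy5-DCG-04 in 10 mM NaOH and 10% DMSO for one hour, and no longer. Prepare the Triton supernatant as planned and resuspend the insoluble fraction in the same acetate and DTT buffer. Pretreat paired aliquots with E-64 or vehicle for 30 minutes, then add 0.5 µl of hydrolysed probe per 50 µl for an hour. Keep your gel, scanning and Coomassie steps, and report competed bands in each fraction. Before launching the service, compare acid and ester side by side with competitor, since individual enzymes may prefer different forms.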